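Yeast extract rescues engineered E. coli struggling on acetate, but the cells also turn it into acetoin and butanediol, the products they were meant to make from acetate. Leave the acetate out and they make nearly as much.

I also read about mice with an overactive immune sensor, whose intestinal IL-18 signal can look normal. Gut microbes probably hide the difference by inducing IL-18 in normal mice too, since germ-free housing can reveal it. Both comparisons have a second source doing the tested factor's job.

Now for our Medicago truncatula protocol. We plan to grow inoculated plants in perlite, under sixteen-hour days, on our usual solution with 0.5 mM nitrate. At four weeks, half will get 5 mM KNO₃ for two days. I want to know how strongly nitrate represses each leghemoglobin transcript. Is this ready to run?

My untreated plants would be drinking a weaker version of the treatment, and a baseline that has begun responding leaves less change to see. The usual solution is my yeast extract, or my gut flora. Those backgrounds raise the control, whereas mine would lower it, but the gap shrinks either way and I would understate repression.

So it isn't ready. Good nodulation doesn't show that nitrate is inert: in Lotus japonicus, two days at 0.5 mM removes about a third to three-fifths of these transcripts. For Medicago, and for continuous feeding, that is only a suspicion. I'll raise plants nitrogen-free from inoculation, then give 0, 0.5 or 5 mM for two days, alongside a matching KCl group and a group fed the usual solution throughout. Harvesting all at one age and comparing each gene against zero nitrate should show whether our usual baseline is repressed.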